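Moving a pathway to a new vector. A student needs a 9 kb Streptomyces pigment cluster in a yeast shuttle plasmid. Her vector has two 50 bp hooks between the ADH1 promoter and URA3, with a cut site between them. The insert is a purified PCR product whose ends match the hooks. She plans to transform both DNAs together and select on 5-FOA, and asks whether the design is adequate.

Short hooks can fail when yeast must retrieve a rare fragment from a GC-rich genomic digest. In that setting, it is worth placing 1 kb arms around the whole pADH1-URA3 cassette and cutting between promoter and gene. This student, however, supplies an abundant, purified fragment with matching ends, for which 50 bp overlaps are routinely sufficient. Her hooks also fit within the cassette's allowance of about 130 bp. She should proceed as planned: linearize, transform, select for the backbone marker on 5-FOA, and verify the clones by PCR and sequencing.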